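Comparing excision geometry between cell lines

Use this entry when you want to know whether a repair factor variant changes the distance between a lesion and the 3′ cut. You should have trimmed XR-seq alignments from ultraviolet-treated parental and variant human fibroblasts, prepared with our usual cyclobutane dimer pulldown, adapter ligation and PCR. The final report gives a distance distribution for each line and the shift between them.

A trimmed read can end before the real cut. When a fragment misses 3′ ligation, the primer may bind adapter-like insert bases, which trimming then erases. Unequal amounts of this mispriming between libraries could pass for a variant effect.

1. Align with mismatches allowed, because cytosine deamination marks the dimer.
2. Fetch three genomic bases beyond each 3′ end, respecting strand. Erased bases reappear there.
3. For each library and read length, compute the fraction matching the adapter's first three bases, divided by the product of those bases' background frequencies. Pooling lengths would dilute the telltale excess in short reads.
4. If there is enrichment, remove matches at all lengths from both lines and any background sites. Truncated and genuine lengths overlap, so size alone cannot separate them. Expect to sacrifice 1–2% of real cuts. Without enrichment, skip removal.
5. Never lengthen matching reads, because their original ends are unknown.
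6. Before comparing distances, plot mismatch positions in reads whose sole mismatch is cytosine to thymine. Most should lie 4–10 nucleotides from the 3′ end, and any excess at 1–3 should have shrunk.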